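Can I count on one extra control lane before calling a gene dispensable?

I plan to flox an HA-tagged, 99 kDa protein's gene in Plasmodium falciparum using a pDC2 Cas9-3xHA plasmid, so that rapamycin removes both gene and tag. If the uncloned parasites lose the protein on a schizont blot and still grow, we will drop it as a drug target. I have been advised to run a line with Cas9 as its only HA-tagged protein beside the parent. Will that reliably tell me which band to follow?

Yes. That lane shows which bands Cas9 contributes, and together with your rapamycin comparison it lets you identify even a target running just above 95 kDa.

Parasites edited with these plasmids can keep expressing Cas9 after selection ends. In schizonts the construct gives two anti-HA bands, full-length Cas9 at about 168 kDa and a smaller one at about 95 kDa. Expect both in your uncloned line. The parent never received the construct, so comparing with it alone makes both look specific. You could then read the smaller band as leftover target and reject a knockout that worked.

Proceed in this order.

1. Check the plasmid map and choose a control line expressing the same Cas9, with no other HA-tagged protein.
2. Split the edited culture between rapamycin and DMSO, and confirm excision by PCR.
3. Load schizonts from both treatments beside the parent and the Cas9 control.
4. Image the whole membrane and confirm that the control shows the 168 kDa band. A control that isn't expressing Cas9 cannot show you where its products run.
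5. Check whether your protein separates from the 95 kDa band. If they overlap, try a longer run first, then a target-specific antibody or another tag.
6. Accept a band as yours only if it is absent from both controls and lost on excision. The Cas9 bands remain after rapamycin, so leave them out when you quantify depletion.

Since you have yet to build the line, you can also avoid the ambiguity altogether by using untagged Cas9 or a different tag on the target.

If you keep HA on both, let the assigned band decide. When PCR confirms excision and that band disappears, treat the knockout as successful despite the signal remaining at 95 kDa, and use the growth result to decide whether to drop the target.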